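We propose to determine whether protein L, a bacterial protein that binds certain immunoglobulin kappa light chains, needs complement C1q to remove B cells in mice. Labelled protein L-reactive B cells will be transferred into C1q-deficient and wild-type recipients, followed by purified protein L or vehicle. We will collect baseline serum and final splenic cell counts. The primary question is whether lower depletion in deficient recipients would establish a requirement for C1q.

The outcome will be 1 − (treated recovery / mean vehicle recovery), calculated within each genotype and pretreatment.

A genotype difference will not by itself establish a requirement. With staphylococcal protein A, another antibody-binding agent, human polyclonal IgG roughly doubles depletion in C1q-deficient mice and eliminates their deficit. Whether protein L behaves similarly is unsettled, but if it does, we could declare C1q essential when suitable antibody makes it dispensable.

Any weak response will therefore trigger immunoassays of baseline sera for total IgG, subclasses and protein L-binding IgG. Matching profiles will lead to C1q add-back or acute blockade in wild types.

If profiles differ, we will first try the supplement that works for protein A, giving 1 mg of human polyclonal IgG intraperitoneally 24 hours before cell transfer. Each genotype will have protein L and vehicle arms, with and without supplement. Monoclonal VHIII-family IgG2a is excluded because it can make protein A challenge rapidly lethal.

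A persisting difference will be pursued by add-back or blockade. If knockout depletion rises to match wild type, we will limit our conclusion to C1q being unnecessary in the presence of this IgG.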